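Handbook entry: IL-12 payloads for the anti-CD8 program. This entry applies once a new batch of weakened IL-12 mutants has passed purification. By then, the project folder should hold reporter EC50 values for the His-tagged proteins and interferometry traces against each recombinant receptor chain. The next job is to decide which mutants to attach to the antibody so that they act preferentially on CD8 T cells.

Choose mutants that have largely lost binding to cells with the complete IL-12 receptor but still signal at high doses. The antibody can supply missing attachment, whereas a mutant that already attaches gains little from it.

1. Stain cells expressing IL-12Rβ1 and IL-12Rβ2 with each mutant and wild type, starting with 10 pM to 1 µM and adjusting until wild type saturates. Detect the His tag by flow cytometry, subtract the signal on receptor-negative cells, and repeat on activated T cells. Leave off anti-CD8, since it would dominate binding.

2. Make the shortlist from these curves, keeping poor binders that can still signal. This decision matters most. Look first at p40 mutants, because p40 appears to capture the cell before p35 recruits IL-12Rβ2. Interferometry only locates the defect, as a protein that fails against one chain may hold on through the other.

3. Build matched anti-CD8 and irrelevant-antibody fusions, and titrate them on reporters with and without CD8. Cover both wild-type and untargeted mutant potency so that both curves can be fitted. Divide the control EC50 by the targeted EC50 to obtain rescue, which fold attenuation cannot predict.

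4. Verify that the advantage vanishes without CD8 and shrinks as free blocking antibody is added. This ties it to antigen binding.

5. Mix dye-labeled CD8-positive and unlabeled CD8-knockout activated T cells equally, and stimulate for 30 minutes. Phospho-STAT4 should exceed the control fusion's level only in labeled cells, showing that the payload acts on the cell it is anchored to.

6. Count CD8 and receptor chains using saturating antibodies and calibration beads. Compare the reporter's ratio with that of tumor-infiltrating T cells, because overexpression can mislead.

Support for this rule is limited to a few IL-12 designs, and the mechanism is inferred, so never skip step 3.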